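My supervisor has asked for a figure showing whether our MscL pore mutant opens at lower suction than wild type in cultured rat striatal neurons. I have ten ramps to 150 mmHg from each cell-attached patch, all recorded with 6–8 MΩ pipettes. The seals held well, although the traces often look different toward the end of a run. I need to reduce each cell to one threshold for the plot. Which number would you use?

The natural choice is the first ramp, with later changes put down to drift, or else the mean of all ten. The former can erase a real difference, and the latter dilutes it.

Early sweeps often contain only small bursts, whose thresholds barely distinguish variants, probably because the cytoskeleton limits stretch. These partial responses often turn into full ones as suction is repeated, and that is where a mutation's effect can appear.

Mask the genotype and pressure, and reject sweeps that do not come back to baseline. Mark a response as full if it is large, relatively quiet and ends abruptly at release. Then uncover the pressure and read it at current onset. **Plot each cell's mean full-response threshold.** Cells without full responses get no point, but state their proportion, along with partial thresholds and the number of cycles conversion took.

This pattern has not been widely tested. Check that your full thresholds plateau across cycles, that excised patches give similar values, and that ten ramps evoke nothing comparable in reporter-only neurons.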